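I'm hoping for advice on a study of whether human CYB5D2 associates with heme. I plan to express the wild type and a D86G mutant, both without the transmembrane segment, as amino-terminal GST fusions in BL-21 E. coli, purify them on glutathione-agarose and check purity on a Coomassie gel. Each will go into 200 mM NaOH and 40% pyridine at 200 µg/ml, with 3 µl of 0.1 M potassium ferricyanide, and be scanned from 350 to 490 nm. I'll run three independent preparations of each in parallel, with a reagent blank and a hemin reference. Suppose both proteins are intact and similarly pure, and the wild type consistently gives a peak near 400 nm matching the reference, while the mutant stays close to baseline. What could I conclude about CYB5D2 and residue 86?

Alkali unfolds the protein and releases noncovalently bound heme, pyridine coordinates the iron, and ferricyanide keeps it oxidized. The Soret peak therefore reports how much heme came through purification, largely independently of its original binding site. Your 200 µg/ml is roughly 4 µM fusion protein, enough to give a few tenths of an absorbance unit at full occupancy. Ferricyanide also absorbs in this region, but your reagent blank accounts for that.

Could the heme belong to GST or to a bacterial contaminant? The mutant has the same tag, host and purification, so either source should give a peak there too. Its flat trace makes both explanations very unlikely.

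You could conclude that the soluble portion of CYB5D2 binds heme, which it acquires in E. coli and retains through purification, and that D86G greatly reduces or abolishes this stable association. Aspartate 86 is thus important for heme binding, whether through a direct contact or by maintaining the shape of the pocket.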